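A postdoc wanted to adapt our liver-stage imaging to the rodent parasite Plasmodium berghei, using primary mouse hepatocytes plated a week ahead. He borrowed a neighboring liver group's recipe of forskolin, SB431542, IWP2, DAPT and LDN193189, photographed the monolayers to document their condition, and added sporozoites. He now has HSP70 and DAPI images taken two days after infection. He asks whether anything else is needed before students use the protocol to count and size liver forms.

He still needs to show that the medium suits the parasite. With P. falciparum in human hepatocytes, this recipe maintains differentiation yet tends to yield fewer, smaller schizonts than B27 medium, despite containing three individually helpful compounds. The reason is unknown, and the pattern may not carry over to a rodent parasite. Even so, attractive monolayers cannot settle the question. He should proceed as follows.

1. Make serum-free Williams' E plus B27 the reference, with solvent matched across wells.

2. Give each additive its own wells. Reasonable starting points are 0.5 µM IWP2, 10 µM SB431542 and 5 µM DAPT. In P. falciparum, the first favors size and maturation, the second counts and maturation, and the third counts and size. Forskolin and LDN193189 offer no clear benefit there, but he can test each at his recipe's dose.

3. Begin treatment the day after plating, renew it daily, and restore it after the three-hour inoculation. Switching to serum-containing medium could erase a benefit.

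4. Run the borrowed recipe, and any smaller blend, beside the reference and the single additives, using one hepatocyte preparation and one sporozoite batch. This comparison matters most. A blend stays only if it surpasses both the reference and its best ingredient.

5. Image late enough for sizes to diverge. P. berghei matures in roughly two to three days, so the day-five and day-seven readings used for P. falciparum do not apply. Record counts, HSP70 area, DAPI signal and the maturation marker MSP1 separately, and count host nuclei to detect cell loss. Measure about 100 schizonts per well and compare medians over at least three independent experiments.

6. If IWP2 helps, probe Wnt involvement with the activator CHIR99021 at 3 µM. Smaller schizonts at unchanged counts would support that explanation, although direct effects on the parasite would remain possible.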